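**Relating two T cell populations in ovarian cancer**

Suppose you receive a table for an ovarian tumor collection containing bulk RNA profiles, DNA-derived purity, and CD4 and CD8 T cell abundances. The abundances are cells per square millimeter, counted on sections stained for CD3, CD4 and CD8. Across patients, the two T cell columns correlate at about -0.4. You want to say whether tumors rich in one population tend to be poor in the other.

Begin by asking how the abundances were obtained. An inverse relationship deserves special suspicion when both values come from fitting bulk expression to similar reference profiles by linear-scale least squares. There, a few signature genes with extreme tumor expression can dominate the error and shift shared signal from one subset to the other. A correlation of -0.3 or below would call for pruning each tumor's top signature gene from the whole dataset and refitting.

These abundances, however, were counted on stained sections. No transcript entered the calculation, so removing genes could not change them. They are also densities, which are not forced to add to a fixed total.

Proceed with an ordinary correlation analysis. Plot one density against the other, look for influential specimens, and check that staining and region selection were consistent. Report the coefficient with a confidence interval, using a rank correlation if the densities are strongly skewed. Keep the subsets separate and describe the inverse association as observed, remembering that it does not show that either population excludes the other.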